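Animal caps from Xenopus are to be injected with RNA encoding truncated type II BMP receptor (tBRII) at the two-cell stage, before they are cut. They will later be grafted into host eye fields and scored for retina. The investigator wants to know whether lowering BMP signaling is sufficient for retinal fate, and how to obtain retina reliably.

Question 1. Would retinal grafts show that BMP inhibition is sufficient?

They would not show it by themselves. Although commonly treated as BMP-specific, tBRII also turns down Activin/Nodal signaling. A dose of 500 pg per cell removes around half of phospho-Smad1/5/8 and the bulk of phospho-Smad2. Binding of Activin-pathway ligands and receptors is only a conjecture, and altered cell fate could also account for the drop.

Question 2. How can the investigator reach a sound interpretation?

The picture differs between laboratories, so begin with a local check. Probe stage 15 lysates from working-dose and tracer-only caps for both phospho-Smads, supplying all groups with 50 pg of Smad2 RNA if that band is hard to see. A fall confined to phospho-Smad1/5/8 supports the dose and the usual reading.

If phospho-Smad2 falls too, step the RNA down while following both bands, with Smad2 suppression as the ceiling. This has yet to be shown to work. If it fails, describe the treatment as dual inhibition or change to 20 µM dorsomorphin for BMP and 100 µM SB431542 for Activin/Nodal, verifying that each mainly affects its own target. Avoid raising them, since dorsomorphin affects Smad2 at 30 µM and is lethal to cells at 40 µM, and 200 µM SB431542 substantially suppresses phospho-Smad1/5/8.

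Question 3. Which treatment should be chosen to produce retina?

For caps, apply both drugs at those starting concentrations from stage 9 to 15. Alternatively, inject each cell with 500 pg of tBRII plus 1 ng of truncated Activin receptor (ΔXAR1) RNA, or with 20 pg of Noggin RNA. Expect retina in almost every host, against at most half with tBRII alone. The benefit isn't universal, as SB431542 and Noggin repress eye-field transcripts in at least one adherent human embryonic stem cell line. Choose dual inhibition for frog caps, and in other systems add Activin/Nodal inhibition only when a side-by-side comparison shows that it helps.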